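A gene can carry a regulator's binding motif, depend on that regulator, and still show no binding when antibodies are used to fish out the bound DNA. Nearby machinery may be interfering. Another survey using that technique tends to return the same false blank.

In eye imaging, collagen can change light's polarization so that a conventional scanner records healthy tissue as missing. Viewing another plane preserves the apparent defect, because the detector is unchanged. In both fields, repetition carries the fault along.

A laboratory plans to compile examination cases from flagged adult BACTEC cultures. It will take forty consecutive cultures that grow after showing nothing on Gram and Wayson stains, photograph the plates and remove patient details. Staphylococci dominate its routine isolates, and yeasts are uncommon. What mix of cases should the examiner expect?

The cases must evade two related methods, which favours whatever is hidden from both. Wayson resembles the second survey or viewing plane, as it still requires seeing cells on a slide. The match is partial, since Wayson does rescue most missed Gram-negative bacteria, but it finds only about one missed yeast in five. Routine frequencies will therefore predict far too few yeasts.

Expect around twenty, mostly Candida albicans, treating this single-centre proportion as provisional. To refine it, obtain each group's local Gram miss rate and the fraction of those misses that Wayson also overlooks. Multiply both by its prevalence, and scale the results to total forty.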